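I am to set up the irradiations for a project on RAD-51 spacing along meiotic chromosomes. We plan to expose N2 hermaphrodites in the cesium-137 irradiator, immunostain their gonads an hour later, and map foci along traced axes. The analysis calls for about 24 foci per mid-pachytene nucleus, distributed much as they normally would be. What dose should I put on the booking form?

The target is a number of foci, while the standard figure of 2.3 per nucleus per Gy is a number of double-strand breaks. Dividing one by the other would have me book about 10 Gy, where I should expect only a dozen foci, half of what we need.

Under our planned conditions, mid-pachytene nuclei gain about 0.7 foci per Gy between 10 and 30 Gy. Fewer breaks may form than predicted, some may be repaired quickly or without RAD-51, or the assay may miss foci. With that unsettled, I won't describe our counts as breaks.

Labs also get different yields, so my first job is to measure ours.

I'll pick L4s and give them 0, 10 or 30 Gy 22 to 24 hours later. I'll fix one hour after exposure and stain all three groups together. For about six gonads per dose, I'll collect three-dimensional stacks in 0.2 micrometer steps, deconvolve them and count. I must stay in mid-pachytene, because premeiotic and late pachytene nuclei show fewer foci. Where foci run together, I'll divide the track's length by the mean diameter of a single focus.

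Then I'll plot foci per nucleus against dose. If the slope is near 0.7, my first try is (target foci − 5) / 0.7, which for 24 foci is about 27 Gy. If it isn't, I'll read the dose from my own curve.

Could I go much higher to be sure of having enough? That would spoil the map. Normally about 80% of foci lie on the arms, the outer thirds of each chromosome. The bias stays close to normal through 30 Gy but is gone at 60 Gy.

I'll book the three-dose pilot now and set the mapping dose from its counts, with 30 Gy as my ceiling.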